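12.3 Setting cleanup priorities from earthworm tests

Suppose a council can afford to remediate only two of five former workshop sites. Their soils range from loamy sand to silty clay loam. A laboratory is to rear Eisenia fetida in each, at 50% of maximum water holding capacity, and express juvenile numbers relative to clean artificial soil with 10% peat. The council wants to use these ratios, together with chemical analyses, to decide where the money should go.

Such a ranking depends on the soils offering comparable access to water. Equal fractions of holding capacity do not provide this, because fine pores hold water more tightly than coarse ones. High suction suppresses reproduction in other earthworms and may do so in E. fetida, in which case a fine soil could rank as more polluted than it is. Moisture may also change contaminant uptake.

The laboratory should therefore bring every soil to pF 1.6 (−40 hPa). It measures retention and dry bulk density in triplicate at test packing, covering pF 0 to at least 2.5, and fits a van Genuchten curve. The gravimetric target is

w = θ × water density / dry bulk density,

where θ is volumetric water content at pF 1.6. This corresponds to about 55% of capacity in the artificial soil and can reach 65–80% in natural soils. Sandy samples may approach saturation and need their aeration watched.

Clean natural soils give valid controls at this suction, although an advantage over 60% has not been demonstrated. Poor reproduction can still reflect pH or compaction. Check those, and set priorities from the tests run at matched suction together with the chemistry.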